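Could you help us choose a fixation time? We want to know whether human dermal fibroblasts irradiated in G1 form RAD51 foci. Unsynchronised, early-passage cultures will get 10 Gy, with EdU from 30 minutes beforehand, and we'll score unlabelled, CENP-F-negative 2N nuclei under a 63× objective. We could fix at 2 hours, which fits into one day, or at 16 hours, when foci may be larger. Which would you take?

Both versions read a cell's stage after a wait and assume that it held at the outset. Any such wait lets cells progress while keeping traces of what happened earlier, and a longer one gives more opportunity.

In your dishes, cells exposed in G2 or mitosis may divide, each adding two damaged nuclei to the G1 pool. EdU misses them because their replication was already over. This probably happens even within 2 hours of 10 Gy, so either schedule could suggest a G1 response where none exists. The difference is that you can reasonably stop division for a few hours, whereas overnight arrest causes damage of its own, and you would need live tracking instead.

Take 2 hours, and control for G1 cells that were irradiated before they were born. Prepare four sets, sham and irradiated, each with vehicle or 50 ng/mL nocodazole, present from 1 hour before exposure until fixation. Leave out mitotic and 4N cells, as those slipping from arrest can resemble G1, and confirm that the drug spares S/G2 foci. Count about 200 G1 nuclei per set in three experiments, and claim recruitment in G1 only if the blocked, irradiated cultures exceed their own shams.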